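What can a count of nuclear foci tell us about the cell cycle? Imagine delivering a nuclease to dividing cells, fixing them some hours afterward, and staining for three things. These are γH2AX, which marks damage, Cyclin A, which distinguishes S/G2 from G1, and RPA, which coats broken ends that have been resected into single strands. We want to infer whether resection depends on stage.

The delay before fixation matters, because foci carry no record of when they formed. Define D(t) as RPA foci per damaged S/G2 cell minus those per damaged G1 cell, each corrected for inactive nuclease background. If G1 counts catch up, D shrinks despite a real initial difference.

After I-PpoI nuclease mRNA transfection, U2OS and RPE-1 cells resect mainly in S/G2 for 2 hours, with G1 starting by about 4. Therefore measure D at 2 hours there, reporting late G1 signal separately. Other systems may keep different time, so sample 0, 1, 2, 4 and 6 hours, and choose the earliest with both groups damaged and either above RPA background.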